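Why might an important ingredient seem to do nothing?

Engineered bacteria can turn acetate into butanediol. When yeast extract is included to help them grow, however, they make nearly as much product without acetate, because the extract also provides raw material.

Likewise, a DNA element that needs methylation can ignore a methylating enzyme aimed at it in a leaf, probably because the leaf has methylated it already. In both cases, the control may already have the input or a substitute for it.

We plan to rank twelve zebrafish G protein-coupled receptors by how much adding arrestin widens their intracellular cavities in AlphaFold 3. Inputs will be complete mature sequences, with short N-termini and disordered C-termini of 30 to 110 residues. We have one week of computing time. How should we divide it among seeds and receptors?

Replication cannot rescue a reference condition that provides its own version of the treatment.

| Case | Addition | Possible hidden supply |
|---|---|---|
| Bacteria | Acetate | Extract |
| Leaf | Methylation | Host enzymes |
| Model | Arrestin | Receptor's tail |

Receptors that fill their own cavities would probably start too wide and rank falsely low. Whether these twelve do so needs checking.

AlphaFold 3 can put a low-confidence tail where arrestin binds, so spend the first runs on the arrestin-free baseline. Predict each receptor both whole and with its input ending just after helix 8, using 20 seeds of five models. Keep tails where their binding to arrestin matters, but interpret no baseline opening until you have seen whether it survives the cut.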